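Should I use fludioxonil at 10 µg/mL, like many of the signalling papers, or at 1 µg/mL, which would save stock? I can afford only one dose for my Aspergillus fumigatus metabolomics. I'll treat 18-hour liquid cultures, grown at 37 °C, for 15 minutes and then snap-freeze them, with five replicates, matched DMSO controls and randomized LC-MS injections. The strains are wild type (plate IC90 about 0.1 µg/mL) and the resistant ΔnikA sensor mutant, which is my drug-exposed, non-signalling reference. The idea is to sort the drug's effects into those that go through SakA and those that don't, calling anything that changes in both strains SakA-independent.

One microgram per millilitre is ten times the plate IC90, which sounds ample. But is growth inhibition on agar interchangeable with a 15-minute response in established mycelium? An 18-hour culture has far more biomass to absorb a lipophilic drug, and the interiors of any pellets may be reached late. The lower dose could therefore give incomplete activation. The higher one exceeds fludioxonil's solubility in plain water, so it may deliver less than the nominal increase while encouraging unrelated stress.

Matched DMSO, five replicates and randomized injections deal with solvent effects, variability and instrument drift. They do not establish what the mutant represents.

Is lacking NikA the same as lacking SakA signalling? The mutant still has SakA, which receives other stress inputs. Its resistance shows that the lethal response is lost, but does not show that the kinase stays quiet at a hundred times the wild-type IC90. If a high dose activates SakA by another route, the resulting metabolites would change in both strains and be labelled SakA-independent, exactly the wrong assignment. That risk probably grows with dose, and a concentration chosen to give a strong wild-type signal need not avoid it.

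The reverse inference also has a limit. NikA's phosphorelay has outputs besides SakA, so changes confined to wild type are strictly NikA-dependent, with SakA as a likely mediator.

The lower dose offers the better chance of separating the strains, and a small blot can test this without another metabolomics arm. Plan on 1 µg/mL, but first measure phosphorylated SakA against a loading control in both strains after 15 minutes with DMSO, 1 or 10 µg/mL, under your actual culture conditions.

If 1 µg/mL clearly activates wild type and leaves the mutant at baseline, use it. Move to 10 only if the lower dose is inadequate and the mutant remains quiet at the higher one. If neither separates them, replace the reference with a sakA deletion before paying for the LC-MS, because shared changes would not demonstrate independence.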